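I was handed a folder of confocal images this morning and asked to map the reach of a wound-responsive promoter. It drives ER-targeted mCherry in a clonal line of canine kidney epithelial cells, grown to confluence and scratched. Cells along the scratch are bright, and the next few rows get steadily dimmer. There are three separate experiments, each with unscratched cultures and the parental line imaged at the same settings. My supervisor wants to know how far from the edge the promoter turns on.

Most people would begin by subtracting background and plotting intensity against distance from the scratch. Is there a reason for me not to?

In a plant tissue I would hesitate. An ER-targeted construct can also produce free mCherry, which travels through plasmodesmata and makes neighbors look weakly active. The giveaway is nuclear and cytoplasmic signal in dim cells beside source cells with labeled ER. But these are animal cells. They have no plasmodesmata, and gap junctions pass molecules of roughly 1 kDa or less, far below mCherry's 27 kDa. Any free protein would have no such route into the next row.

So I will do the ordinary analysis. I will outline the cells, subtract the parental line's background and bin the intensities by distance from the edge. I will compare each bin with the unscratched cultures, treating the three experiments as my replicates. The dim rows count as responding wherever they reliably exceed that baseline, and I will report the farthest such distance as the extent of detectable induction.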